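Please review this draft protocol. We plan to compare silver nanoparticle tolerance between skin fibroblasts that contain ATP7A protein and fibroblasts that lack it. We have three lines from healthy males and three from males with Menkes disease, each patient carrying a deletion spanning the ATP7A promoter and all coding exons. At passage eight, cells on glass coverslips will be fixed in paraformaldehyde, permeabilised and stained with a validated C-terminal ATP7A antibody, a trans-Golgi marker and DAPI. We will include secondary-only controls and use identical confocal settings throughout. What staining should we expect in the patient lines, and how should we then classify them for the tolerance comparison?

I'll start from the genotype. ATP7A is on the X chromosome, so each male patient has a single copy, and here that copy has lost its promoter and every coding exon. There is no template for a full-length, truncated or alternatively spliced protein. Some Menkes patients with missense or splice variants retain protein, but that cannot apply to these deletions. For the same reason, I needn't worry that a C-terminal antibody will miss an N-terminal fragment.

Could protein come from elsewhere? ATP7A is a large integral membrane protein that cells would not acquire from serum in any meaningful amount, and a deleted gene cannot revert over eight passages. Nothing in the description suggests mosaicism or mixed cultures.

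Could I see a signal anyway? The related transporter ATP7B also sits in the trans-Golgi, but skin fibroblasts express little of it and the antibody is validated. Autofluorescence and nonspecific secondary binding will show up in the secondary-only controls. The primary might add a faint haze, which in cells with no coding sequence I would read as background. Conversely, failed staining could make every line look negative, but the healthy lines and the Golgi marker would expose that.

Copper accumulation in the patient cells doesn't alter this reasoning, since copper changes where ATP7A sits and these cells have none to relocate. In ordinary medium, the healthy lines should show a perinuclear signal overlapping the trans-Golgi marker, and identical confocal settings will make the contrast directly interpretable.

I therefore expect no specific ATP7A staining in any patient line, with the nuclei and trans-Golgi still clearly labelled. The risk of misclassification is negligible. I would run the protocol as drafted and compare the three patient lines as ATP7A-null against the three healthy lines as ATP7A-positive.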